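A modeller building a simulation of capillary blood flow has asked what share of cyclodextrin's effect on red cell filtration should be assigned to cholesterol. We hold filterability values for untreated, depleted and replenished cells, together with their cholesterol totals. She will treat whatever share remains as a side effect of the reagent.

The usual estimate, (replenished − depleted)/(untreated − depleted), assumes that replenishment reverses everything cholesterol removal did. But removal changes both amount and arrangement. Content can return completely while rim domains stay absent and filtration stays poor, so the ratio can approach zero even if cholesterol matters greatly.

Before supplying it, image fresh, live cells from each condition with the cholesterol probe mCherry-D4. Count domains per face and calculate rim domains/all domains. Unless both measures and content regain untreated values, report the share as undetermined, because the remainder may include cholesterol organization.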